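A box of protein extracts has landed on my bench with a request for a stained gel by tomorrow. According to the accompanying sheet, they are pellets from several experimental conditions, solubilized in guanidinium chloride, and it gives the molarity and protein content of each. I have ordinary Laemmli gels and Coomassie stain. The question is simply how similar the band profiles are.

I should set all the extracts to about 3 M guanidinium, load them without cleanup, and pause early to flush the wells and change the buffer. Desalting would cost time and possibly protein, while an unattended run would leave precipitated dodecyl sulfate and excess salt in place.

Taking V as volume and C as molarity, weak extracts receive V(3 − C)/5 of 8 M stock and strong ones receive V(C/3 − 1) of water. I will calculate loads from the adjusted concentrations. Every 16 µL then gets 4 µL of 5× Laemmli buffer before boiling and prompt loading.

My cue to pause the 80 V run is precipitate in the wells together with a dye front that has moved into the stacker. By then, enough protein should be beyond the reach of my rinse. I will unplug the leads, flush, exchange the running buffer, and carry on.

Crooked lanes would send me back to the salt matching and a smaller load, and faint ones to the protein input and a later flush. Since losses are poorly characterized, I will also run reference proteins with and without guanidinium.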